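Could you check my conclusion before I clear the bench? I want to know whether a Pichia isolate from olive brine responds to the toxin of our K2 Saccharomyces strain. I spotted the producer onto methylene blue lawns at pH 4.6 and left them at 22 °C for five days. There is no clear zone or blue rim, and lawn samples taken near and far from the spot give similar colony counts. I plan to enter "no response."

Most people would accept three matching negatives and discard the plates. However, all three test for inhibition or death. A lawn can pass them and later form a raised white halo rich in living, elongated cells. For now, enter "no killing detected; morphology not assessed."

Cure your producer on rich medium with about 5 µM cycloheximide, confirming loss of both satellite double-stranded RNA and killing on a sensitive lawn. Spot the parent and cured strain on about ten independent lawns.

Incubate until a known halo-forming pair shows its ring. Lacking one, try reading every other day for two weeks, although that schedule is untested.

Above all, use the microscope, even if no ring appears. Suspend lawn from beside each spot and from far away in buffered saline, then count the ratio of elongated to normal cells by a fixed rule. Repeat your viability counts too.

Starvation also lengthens cells, so credit the toxin only if the change is missing beside the cured strain. If growth, survival and shape remain unchanged with working controls, enter "no response detected."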